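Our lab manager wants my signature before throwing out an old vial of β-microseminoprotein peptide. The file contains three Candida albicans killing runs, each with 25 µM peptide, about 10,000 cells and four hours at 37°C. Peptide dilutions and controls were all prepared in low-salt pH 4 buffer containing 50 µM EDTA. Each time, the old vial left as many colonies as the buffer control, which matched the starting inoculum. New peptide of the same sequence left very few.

Is there any reason to distrust this negative? Stored β-microseminoprotein peptides can look inactive when they are tested without a chelator, probably because they carry trace calcium into the tube. In that situation, comparing peptide with buffer can condemn good material.

Here, though, the peptide was diluted in buffer containing 50 µM EDTA, twice its final concentration. It has already had its chance to recover, and trace calcium isn't a credible explanation for the failure. The control contained the same EDTA and the inoculum survived, so the baseline is sound. The new peptide killed, which tells me that the dose, timing and cells were suitable for this sequence. The outcome also held on repetition.

I can use the ordinary calculation, 100 × (1 − peptide colonies / buffer colonies), and accept that killing is essentially zero. These plates don't tell me what went wrong with the vial, but the decision doesn't depend on that. I'll sign for its disposal and move our work to the new lot without another assay.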